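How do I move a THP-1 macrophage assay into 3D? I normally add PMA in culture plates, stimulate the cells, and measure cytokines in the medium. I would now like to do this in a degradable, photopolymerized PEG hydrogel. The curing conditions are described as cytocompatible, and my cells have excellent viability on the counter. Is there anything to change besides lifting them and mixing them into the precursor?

Yes, move the PMA step to after gelation. Whether a cure is cytocompatible depends on cell state. THP-1 monocytes can come through it well while macrophages lifted from plastic survive poorly, however good they looked on the counter. Free radicals are the suspected cause, though detachment injury or unsuitable adhesion ligands may contribute.

1. Resuspend undifferentiated cells in precursor at 5 million per mL.
2. Cast thin 20–40 µL gels. For a thiol-ene gel with 2 mM LAP, use 365 nm light at 10 mW/cm² for two minutes.
3. Culture the gels for 72 hours in RPMI containing 10% serum and 200 nM PMA.
4. Rinse at least twice, replace with PMA-free medium, and stimulate.

Follow survival through the first week, verify differentiation with CD11b and CD68, and divide cytokine output by viable cell number.

Treat this as a default, since the evidence covers one cell line in one soft gel and experience elsewhere is mixed. Cast a few gels each way and use a live/dead stain to see what holds for yours.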